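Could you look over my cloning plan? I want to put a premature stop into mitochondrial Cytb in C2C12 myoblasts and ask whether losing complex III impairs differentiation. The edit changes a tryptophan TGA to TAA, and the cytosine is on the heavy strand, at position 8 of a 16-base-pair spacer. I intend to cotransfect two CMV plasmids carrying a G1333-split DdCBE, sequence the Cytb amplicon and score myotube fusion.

Put G1333-C on the TALE that binds the light strand and G1333-N on its partner. In mouse 3T3 cells, a central cytosine edits better with the C-terminal half bound to the opposite strand. That may reflect how the enzyme faces the helix, but you would build it the same way whatever the reason. Myoblasts could differ, so transfect both orientations, sequence after a week and keep the better.

Your two strong plasmids also threaten the fusion assay. In 3T3 cells, such expression scatters edits around the mitochondrial genome, and your amplicon would miss them. Join the monomers with T2A and insert the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. Expect stray editing near background and target editing two- to threefold lower.

Sequence whole mitochondrial genomes from cells given each version and from untreated cells. Adopt the reduced-expression version if both mean and worst-site off-target editing fall. If Cytb editing is then too low, express it stably for at least four weeks, resequence, and differentiate the cultures that are highly edited and clean.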